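Reading quickly, I would take a caliper volume from a mouse's cheek to be the size of its tumor. But a small tumor sits inside muscle, and the jaws close on both. A cheek with almost no tumor can give a respectable volume, however often it is measured.

Chemists attaching polymer to dissolved cellulose have similar trouble. Loose crosslinked particles get caught when the cellulose is precipitated, survive washing, and register in the infrared spectrum as attached polymer. Each number is named for one thing while including another.

Now for the protocol on my desk.

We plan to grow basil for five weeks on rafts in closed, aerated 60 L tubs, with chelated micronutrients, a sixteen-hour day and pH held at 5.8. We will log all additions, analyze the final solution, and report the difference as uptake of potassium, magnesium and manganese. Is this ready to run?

My subtraction collects every route out of the water, and any route besides the plant will be credited to the plant. Depletion is my caliper reading, true uptake is the tumor, and other losses are the muscle. I could end up exaggerating what basil needs.

That can't tell me which element to distrust, but experience with lettuce points to manganese. Anywhere from none to over half of what disappears is missing from the plants, and large gaps occur even with chelate at pH 5.8 while other nutrients balance. The cause is unconfirmed, and for basil this is only a suspicion.

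So I'll add a harvest before approving it. I'll dry, weigh and analyze young leaves, mature leaves, stems and roots, without presuming that roots hold any shortfall. Mass times concentration, summed, gives uptake, and comparing that with depletion will reveal any gap. Tubs without tissue data get an upper bound, with no fixed discount.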